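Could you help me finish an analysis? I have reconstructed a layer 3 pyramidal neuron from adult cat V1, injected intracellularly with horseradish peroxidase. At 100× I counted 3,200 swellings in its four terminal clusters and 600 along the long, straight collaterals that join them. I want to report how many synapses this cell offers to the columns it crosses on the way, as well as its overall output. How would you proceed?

Most people would start by calling every swelling a synapse, giving 600 along the way and 3,800 overall. That would nearly double the figure you care about most. On those straight collaterals, expect only around half the swellings to make synapses, with the remainder containing mitochondria and no vesicles.

Give each compartment its own multiplier. Your clusters contribute about 3,200 × 1 = 3,200 synapses, and your collaterals about 600 × 0.55 = 330, regardless of visible myelin. The sum is roughly 3,530, a modest change overall.

Bracket the collateral estimate with 0.4 and 0.7, giving 240 to 420, and state the smallest swelling you accepted. Mention that the multiplier has limited support, so the real range could be broader. Do not describe the remaining synapses as weaker.

If you can get electron microscope time, pick swellings across your size range from both compartments, ideally in several cells. Section through each completely, and find what fraction of all those picked have vesicles and a postsynaptic density. Check agreement between cells before combining them.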